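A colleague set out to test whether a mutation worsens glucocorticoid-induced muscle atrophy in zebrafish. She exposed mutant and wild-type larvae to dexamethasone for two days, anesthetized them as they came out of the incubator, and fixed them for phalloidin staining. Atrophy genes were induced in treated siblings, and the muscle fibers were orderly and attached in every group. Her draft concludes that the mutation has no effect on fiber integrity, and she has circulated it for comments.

The conclusion is premature, because fragile fibers can look normal until they are loaded. Resting larvae probably generate too little strain to detach them, which leaves both genotypes at the bottom of the scale.

She should repeat the treatment and finish with an hour of free swimming at 39 °C. Heat stimulates activity, so tricaine must wait until that hour is over. She should then record deaths, anesthetize, fix promptly, and count recoiled fibers on coded slides.

Both genotypes need drug and vehicle arms, each split between heat and 28.5 °C, with matched volumes and timing. At least 20 larvae per arm, drawn from three independent experiments, should enter the comparison of severity classes.

These conditions have had limited testing. A pilot should leave vehicle controls nearly intact and treated wild types mildly damaged, and deaths or widespread tearing call for a shorter exposure. She should also confirm that the genotypes swim similarly.

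Extra detachment in treated mutants would support greater susceptibility under heat challenge, although heat may also act directly on proteins. Detachment in heated mutants given only vehicle would indicate fragility independent of the steroid.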